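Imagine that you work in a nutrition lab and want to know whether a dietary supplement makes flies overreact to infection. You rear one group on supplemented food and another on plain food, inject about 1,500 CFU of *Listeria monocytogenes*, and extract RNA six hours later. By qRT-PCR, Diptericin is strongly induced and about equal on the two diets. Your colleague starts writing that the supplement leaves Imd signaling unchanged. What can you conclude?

You can conclude that the pathway turned on. With this challenge, as with a heavy *Providencia rettgeri* infection, even flies missing a known brake on Imd can have normal Diptericin levels. Perhaps the gene has no room to rise, although that remains unproven.

So measure *Attacin D*, which can reveal those missing brakes. Normalize its Ct to a reference gene, subtract the mean normalized value for infected flies on plain food, and convert that ΔΔCt to 2^(−ΔΔCt). Include uninfected flies on both diets.

Why not pick just any other immune gene? Consider *Defensin*. With *Listeria* it depends on Imd alone and reveals loss of Pickle, a repressor of Relish-only transcription. With *P. rettgeri*, Toll contributes too, and the same defect is hidden. Whenever you change the stimulus, look for induction that vanishes in *Relish* mutants and survives in *spätzle* mutants.

Not every lab sees the same pattern, and applying it to diet is an extrapolation. Run *pirk* mutants alongside, and trust a negative only if your transcript detects their excess response.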